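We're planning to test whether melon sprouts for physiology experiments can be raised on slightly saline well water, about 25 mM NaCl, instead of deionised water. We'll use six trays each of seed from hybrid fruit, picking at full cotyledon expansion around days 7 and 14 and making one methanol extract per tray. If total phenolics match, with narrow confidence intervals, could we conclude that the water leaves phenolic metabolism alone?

You would be inferring that the parts are stable because their sum is. However precise a sum may be, steady components dilute changing ones, and opposite changes cancel. Biofilm assays show this nicely: stain from a thick ring at the waterline can hide extra growth on the bottom of the well when both are dissolved together.

Your two picks are like those two regions, and the assay adds different compounds together as well. You could conclude only that the pooled totals match. Salt might nearly double one flavonoid in early sprouts, or raise a phenolic acid only in late ones, and you could still declare the water inert.

Melon sprouts reaching the same stage a week apart are chemically different material, often more so than salted and control sprouts, with their own salt responses. Weigh and extract the picks separately, and measure individual compounds and classes. Fit water, cohort and their interaction, treating tray as random. Accept the well water only if differences within both cohorts, and in their shares, stay inside limits you set beforehand.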